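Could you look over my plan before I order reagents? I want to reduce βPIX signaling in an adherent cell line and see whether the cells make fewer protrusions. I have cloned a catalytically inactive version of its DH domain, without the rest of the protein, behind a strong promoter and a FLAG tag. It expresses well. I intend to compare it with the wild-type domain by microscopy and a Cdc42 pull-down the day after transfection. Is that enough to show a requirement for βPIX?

Your construct is the DH domain alone, and that domain is also where active non-muscle myosin II binds and inhibits Dbl-family GEFs. Removing catalysis need not remove that binding. Your intended blocker may therefore push endogenous GEFs off myosin and increase Cdc42-GTP. A full-length dead GEF is a different case, since its other domains can make it dominant negative.

I would work in this order.

1. Write down the fragment's binding partners. Tying up a substrate or activator should lower signaling, while tying up an inhibitor should raise it.

2. Add a FLAG-only transfection, which is the most important change. Compute (pulled-down/total GTPase for each fragment) ÷ (pulled-down/total GTPase for FLAG alone). Comparable increases at equal expression suggest an effect independent of catalysis, which your two-way comparison would miss.

3. Precipitate native βPIX using an antibody that recognizes a site outside DH, and probe for myosin IIB. Displacement should reduce myosin per unit of βPIX recovered.

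4. Give separate dishes 50 µM blebbistatin for 30–60 minutes as a starting condition, to release GEFs by another route.

5. Assay Rac1 as well as Cdc42, because the responding GTPase can depend on cell type.

6. Feed and harvest all dishes on one schedule. Growth factors can transiently separate the complex.

7. Examine which event comes first. Active Cdc42 also separates the complex, apparently through PAK1, so ask whether binding still falls with dominant negative PAK1. Ask too whether GEF depletion weakens activation, allowing that several GEFs may contribute.

Support for displacement is narrow, and labs have had mixed results, so run steps 2 and 3 as a pilot in your line. To test whether βPIX is required, use depletion and rescue.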